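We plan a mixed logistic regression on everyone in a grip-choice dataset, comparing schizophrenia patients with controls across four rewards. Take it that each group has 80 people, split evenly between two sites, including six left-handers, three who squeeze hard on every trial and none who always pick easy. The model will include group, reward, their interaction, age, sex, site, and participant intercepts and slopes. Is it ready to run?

You are merging different styles of choosing, and merged components can mask each other. A neuron firing at opposite phases of a stimulus, for instance, looks unresponsive when the phases are averaged. In effort tasks, the trouble comes when always-hard responders are much commoner among patients, which lifts their apparent low-reward effort and covers a high-reward deficit. That happens in some labs' samples and not in others, so the counts need checking each time.

Yours are three of 80 on each side, which is both rare and balanced. They add the same small amount to each group and will matter little. Run the model on everyone as planned, include those counts in your sample description, and report the group contrasts with confidence intervals at each reward.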